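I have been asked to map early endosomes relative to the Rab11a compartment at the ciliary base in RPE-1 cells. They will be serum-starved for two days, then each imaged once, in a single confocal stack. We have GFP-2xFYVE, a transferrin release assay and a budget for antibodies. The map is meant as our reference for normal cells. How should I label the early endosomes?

Light damage would be the usual worry, but one stack per cell leaves little time for it. What gives me pause is that one option puts a binding reagent inside living cells for days, after which I would call them normal. An aid to measurement can override the behaviour being measured. Pacing cultured heart cells makes their beats easy to compare, yet can conceal genetic differences, probably because each stimulus arrives before their voltages drift apart.

Here 2xFYVE would occupy the PI3P that endosomes need to supply the central compartment. My map could show too little Rab11a near the cilium, and we would inherit that as our standard.

In fibroblasts, this probe can disperse the Rab11a cluster as a Vps34 inhibitor does. Transferrin release remains normal, and dimmer cells also lose central transferrin, so neither offers me a shortcut. For RPE-1 cells this is only a suspicion, but I needn't take the risk. I will fix untransfected cells and stain endogenous EEA1, Rab11a and γ-tubulin. If we later want movies, I will first compare probe-expressing cells with untransfected neighbours, GFP alone and the non-binding double C215S mutant. Plotting juxtanuclear Rab11a against probe intensity should show whether any usable expression level matches those controls.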